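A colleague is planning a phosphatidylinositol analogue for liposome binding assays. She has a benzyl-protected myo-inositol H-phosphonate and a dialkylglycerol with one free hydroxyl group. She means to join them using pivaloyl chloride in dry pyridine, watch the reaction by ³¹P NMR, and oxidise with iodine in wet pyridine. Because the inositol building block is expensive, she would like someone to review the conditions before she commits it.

Run the coupling and the oxidation in pyridine, exactly as proposed. It is the normal solvent for an H-phosphonate of this kind.

The case that calls for a different solvent involves phosphorus attached through a sugar's anomeric oxygen. When an axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate is coupled to octanol and oxidised with these reagents, pyridine can end up bonded to the anomeric carbon. The resulting N-glycosyl pyridinium salt can be a major by-product beside the diester. For that sugar and its close relatives, one starts with the more hindered 2,6-lutidine in both stages.

A protected inositol looks much like a protected pyranose on paper, but all six of its ring atoms are carbon. It has no ring oxygen and no anomeric carbon, so it cannot give an N-glycosyl pyridinium salt. Changing the base would guard against a reaction that is unavailable to this substrate.

She should dry both partners, add the pivaloyl chloride, and oxidise once ³¹P NMR shows that coupling is complete. The plan is approved without changes.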